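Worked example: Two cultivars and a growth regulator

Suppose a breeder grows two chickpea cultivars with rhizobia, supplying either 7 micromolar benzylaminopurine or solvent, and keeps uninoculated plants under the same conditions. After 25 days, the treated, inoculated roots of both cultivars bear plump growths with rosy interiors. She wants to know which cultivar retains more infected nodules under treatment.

Ranking by rosy interiors could simply reward the cultivar that makes more pseudonodules. In chickpea, these cytokinin-induced growths can develop pink centres and peripheral vasculature without rhizobia.

She should instead section a random sample from every plant through the centre, whatever the colour, and apply 0.05% toluidine blue at pH 4.4. Only large central cells with dark purple contents establish infection. Each plant's total multiplied by its infected fraction estimates its infected nodules. Evidence across cultivars is scant, so each needs its own uninoculated treated and inoculated solvent references.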